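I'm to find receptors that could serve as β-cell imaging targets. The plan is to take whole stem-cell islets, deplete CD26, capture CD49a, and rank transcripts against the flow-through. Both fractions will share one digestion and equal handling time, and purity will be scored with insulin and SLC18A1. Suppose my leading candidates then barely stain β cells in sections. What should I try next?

Most people would blame dissociation stress, but a shared digestion should largely cancel that from the ranking.

I'm more concerned that one collection rule supplies the sample's whole identity. Any other cell passing that rule gets concentrated too, and its distinctive genes look like excellent hits. Sorts of fluorescent cells from zebrafish larvae can go this way: digestive cells slip in, perhaps because they glow naturally, and pancreatic enzymes head the marker list.

If my beads admit a second population, I could be chasing its receptors while useful ones sit further down.

I should look for δ cells, which can leave the column with β cells instead of washing through. Reports conflict, and SLC18A1 can't tell me whether it happens here. I'll stain a sparse aliquot for insulin, somatostatin and DAPI, and count somatostatin-only cells among about 500. I'll also measure INS, GCG and SST in all three fractions, where an SST peak in the CD49a fraction would support co-purification. Then I'll co-stain each candidate with insulin and with somatostatin.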